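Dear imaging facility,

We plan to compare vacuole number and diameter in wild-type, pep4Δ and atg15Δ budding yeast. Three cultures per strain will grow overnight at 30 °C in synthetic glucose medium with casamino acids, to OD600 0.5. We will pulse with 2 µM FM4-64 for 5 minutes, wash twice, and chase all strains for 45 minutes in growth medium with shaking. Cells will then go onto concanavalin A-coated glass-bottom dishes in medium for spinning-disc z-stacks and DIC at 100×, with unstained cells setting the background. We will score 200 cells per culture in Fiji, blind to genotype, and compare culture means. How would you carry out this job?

FM4-64 reaches the vacuole by endocytosis and membrane traffic, so I first consider whether either deletion interrupts that route. Pep4 is a vacuolar protease and Atg15 is a lipase that breaks down membranes inside the vacuole. Both act after delivery, and the dye needs no enzymatic processing to fluoresce. I would therefore expect the limiting membrane to label in all three strains, with 45 minutes allowing most dye to clear the endosomes.

A more specific worry is that both mutants retain undegraded vesicles, including autophagic bodies, in the lumen. Labelled internal membranes could blur the outline or be mistaken for additional vacuoles. However, heavy accumulation of autophagic bodies mainly follows starvation, and these cells are at OD600 0.5 with glucose and casamino acids, remaining in medium through the chase and imaging. Some internal vesicles will still be present, but they are much smaller than a typical vacuole and lie within its rim. Confocal stacks alongside DIC should distinguish them from separate lobes.

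I also wonder whether the pulse is too light, since 2 µM for five minutes is at the low end for yeast. Still, the chase gathers the dye onto a small membrane area, spinning-disc detection is sensitive, and unstained cells establish the background. Because the readouts are number and diameter, modest differences in brightness should matter little.

Finally, vacuoles fuse or fragment quickly when osmolarity or nutrient supply changes. Mounting in water or letting a slide dry would be a concern, but concanavalin A holds these cells in medium without compression. The z-stacks also avoid missing lobes or measuring diameters away from their widest plane.

I would carry out the job as written. I am fairly confident that the risk of a staining or handling artefact posing as a genotype difference is low under these growth conditions.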